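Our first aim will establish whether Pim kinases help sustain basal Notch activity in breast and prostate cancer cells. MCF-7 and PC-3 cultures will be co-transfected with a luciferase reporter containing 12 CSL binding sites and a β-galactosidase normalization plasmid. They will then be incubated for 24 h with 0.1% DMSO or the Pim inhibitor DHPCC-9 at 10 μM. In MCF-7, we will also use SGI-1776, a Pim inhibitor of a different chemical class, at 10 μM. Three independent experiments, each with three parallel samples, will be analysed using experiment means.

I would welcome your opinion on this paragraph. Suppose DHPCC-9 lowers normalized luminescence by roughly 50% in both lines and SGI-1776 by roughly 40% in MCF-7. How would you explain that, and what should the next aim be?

From the cell's side, the inhibitor arrives within minutes, Pim substrates lose phosphate, and existing luciferase decays over a few hours. By 24 hours, the signal therefore reflects the treated state. β-Galactosidase lasts longer, so a general slowdown in protein synthesis could lower the ratio without any Notch effect. Halving the ratio that way would need a severe slowdown, though, which should show in raw β-galactosidase and total protein. That deserves a look particularly with 10 μM SGI-1776, which can stress cells, but it is a less likely explanation for both compounds.

The cell also experiences each compound's other targets, and either might inhibit luciferase itself. Similar reductions with unrelated chemical classes make that coincidence less likely, and a reporter with mutated CSL sites would check both this and the synthesis concern.

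Your paragraph is sound, and I would read the result as evidence that Pim activity helps sustain basal CSL-dependent Notch signalling in both lines, with stronger support in MCF-7. The next aim should establish which Pim kinases act on which Notch receptors. Confirm the effect by Pim knockdown and wild-type versus kinase-dead rescue, measuring endogenous HES1 or HEY1, then test whether Pim binds and phosphorylates the Notch intracellular domains.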